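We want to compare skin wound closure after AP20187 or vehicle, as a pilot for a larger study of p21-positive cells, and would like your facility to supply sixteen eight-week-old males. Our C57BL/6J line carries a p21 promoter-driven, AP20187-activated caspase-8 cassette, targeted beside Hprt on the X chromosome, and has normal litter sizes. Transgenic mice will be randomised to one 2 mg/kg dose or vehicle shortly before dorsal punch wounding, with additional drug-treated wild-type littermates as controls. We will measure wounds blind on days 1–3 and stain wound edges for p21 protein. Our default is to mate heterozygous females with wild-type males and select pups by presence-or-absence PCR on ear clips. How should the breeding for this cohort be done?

Let's follow the X chromosome through your cross. Each son gets his only X from his mother, so half the sons will carry the cassette and half will be wild type, which gives you controls from the same litters. Transgenic fathers couldn't pass it to their sons at all.

X inactivation would worry me in heterozygous females, because roughly half their cells could silence the cassette and escape killing. But your experimental animals are males, whose single X stays active. The mothers' mosaicism doesn't carry over to their sons, and the mothers receive no drug.

Could presence-or-absence PCR hide a difference in dosage? A positive male can only be hemizygous, and with a wild-type father a positive daughter can only be heterozygous, so it identifies both study animals and future breeders. The ear clip is itself a wound, but if taken around weaning it has five weeks to heal, is far from the dorsal site and is shared by every group.

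That leaves numbers. About a quarter of pups should be transgenic males, and normal litter sizes argue against substantial loss of carriers. Taking sixteen as the total, you need about eleven transgenic males and five wild types. Forty-four pups would supply that on average, but would leave you short nearly half the time. Sixty should give about fifteen of each, with roughly a 90% chance of having enough. At six or seven pups a litter, that is nine or ten litters, and not every female will conceive promptly.

So I'd keep your default. Mate about twelve heterozygous females to wild-type C57BL/6J males in the same week, eleven to twelve weeks before wounding, and select the sons by ear-clip PCR as planned.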